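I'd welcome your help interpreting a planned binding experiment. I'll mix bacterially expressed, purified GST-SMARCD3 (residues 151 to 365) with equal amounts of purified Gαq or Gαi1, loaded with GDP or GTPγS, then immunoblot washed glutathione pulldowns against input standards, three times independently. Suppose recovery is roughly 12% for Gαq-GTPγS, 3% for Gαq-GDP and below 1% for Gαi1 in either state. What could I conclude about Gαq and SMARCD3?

Let's put the numbers on the board: 12% for activated Gαq, 3% for inactive Gαq and under 1% for either form of Gαi1. We have a fourfold nucleotide preference and more than a twelvefold preference over active Gαi1. Reading each against its own input standards takes care of different antibody sensitivities, and purified components leave little room for a bridging protein.

Could Gαq be sticking to GST or the resin? We have no GST-only pulldown listed, so we should ask what that explanation requires. The background would have to retain an eighth of the input through washing, largely ignore a related Gα, and rise fourfold when the same Gαq preparation receives GTPγS. Ordinary stickiness usually comes from unfolded or aggregated protein, and GTPγS generally stabilises Gα. Provided both forms get the same loading incubation and magnesium, background is a poor explanation for the 12%. It could contribute to the 3%, but subtracting a shared background would strengthen the preference. A GST-only lane is a cheap way to confirm this.

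We should also consider loading, because Gαq releases GDP slowly and may take up GTPγS incompletely. That would leave inactive protein in our active sample and narrow the difference, so it wouldn't create this pattern.

We could reasonably conclude that Gαq binds directly to SMARCD3 in vitro, that residues 151 to 365 are sufficient, and that binding favours the active state and is selective over Gαi1. We'd hold off on calling the 3% real binding by the GDP form until we see it above GST alone. The fourfold recovery difference isn't an affinity ratio, since washing makes recovery depend on dissociation rates. This is effector-like behaviour, though whether full-length SMARCD3 meets Gαq in cells, and with what consequence, needs cellular experiments.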